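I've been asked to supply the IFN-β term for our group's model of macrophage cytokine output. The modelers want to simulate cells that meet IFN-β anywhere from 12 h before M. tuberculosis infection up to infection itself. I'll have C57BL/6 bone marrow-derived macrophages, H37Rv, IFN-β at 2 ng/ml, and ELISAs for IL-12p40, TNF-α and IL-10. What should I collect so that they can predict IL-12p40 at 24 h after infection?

Most people would start by adding IFN-β with the bacteria and fitting a chain in which IFN-β raises IL-10 and IL-10 lowers IL-12p40. That describes simultaneous addition well, where p40 falls by around two-thirds. But with an 8 or 12 h head start, IFN-β raises p40 while still raising IL-10. TNF-α turns around too, less strongly. The chain would give the wrong sign for part of the range they want.

So I need a separate coefficient for each schedule. I'll dose separate wells with 2 ng/ml at −12, −8 and 0 h, each alongside vehicle wells that will also be infected. I'll treat the medium identically, infect everything in one session, and measure all three cytokines 24 h afterward. Each coefficient will be the treated concentration divided by its matching control, summarized as a geometric mean over independent preparations. For p40, I predict values above one at −12 and −8 h and below one at zero.

Is this sure to give them a working model? No. The reversal is known for these cells, this strain, this dose and this harvest, and the design will keep the opposing effects apart. But three times won't locate the crossover, so I'll add intermediate leads before anyone interpolates. Nor will the ratios supply a mechanism. Early IFN-β could prime the response to bacteria or weaken the cells' response to IL-10, and I won't let either be coded as fact. Other doses or cell types would need their own measurements.

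I must also label the output as p40. Pretreatment doesn't yield detectable IL-12p70, so any term for bioactive IL-12 needs its own assay. If they later want the cells' own type I IFN, I'll compare wild-type with Ifnar1−/− cells instead of reusing these numbers.

I'll book the staggered experiment and tell the modelers to make lead time an explicit input.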